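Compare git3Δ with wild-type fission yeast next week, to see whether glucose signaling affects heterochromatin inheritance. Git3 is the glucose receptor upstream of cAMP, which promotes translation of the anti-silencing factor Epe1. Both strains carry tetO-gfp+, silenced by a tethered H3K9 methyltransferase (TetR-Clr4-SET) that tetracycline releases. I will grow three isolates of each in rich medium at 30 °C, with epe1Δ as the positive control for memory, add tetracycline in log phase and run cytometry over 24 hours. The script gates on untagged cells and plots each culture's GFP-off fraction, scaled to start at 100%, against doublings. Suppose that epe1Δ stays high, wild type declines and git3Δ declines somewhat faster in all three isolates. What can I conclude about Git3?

Less Git3 should mean less cAMP, less Epe1 and slower removal of H3K9 methylation, so git3Δ would be expected to shift toward epe1Δ. A faster decline runs the other way. The positive control shows that memory is detectable, and agreement among three isolates makes a stray mutation unlikely, but neither excludes a bias shared by all git3Δ cultures.

Cell size is one candidate, since cAMP pathway mutants tend to be short. Smaller cells generally carry less GFP and autofluorescence, so they should stay under a common gate longer. That would flatter memory and cannot readily explain faster loss.

Growth rate could matter more. Plotting against doublings corrects for dilution of marked histones at replication, but tether release, active demethylation and GFP maturation run in hours. If wild type doubled in 2.5 hours and the mutant in 3, an identical change at 15 hours would appear at six doublings in one and five in the other. A modest growth defect could therefore produce a modestly steeper curve.

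The starting state is also hidden. The assay measures inheritance only if both strains begin equally silenced, yet scaling makes a culture that was 70% off look the same as one that was 98% off. Even within the gate, cells with thinner methylation or slightly leaky GFP have less distance to travel. With identical losses per division, they would cross the threshold sooner, so weaker establishment could pass for poorer maintenance.

The result would show that git3Δ leaves the GFP-off gate in fewer doublings, giving no support to the predicted gain in memory. It would not yet show that Git3 promotes inheritance, because there is a real risk that starting state or growth accounts for so small a gap. Compare unscaled GFP distributions and reporter H3K9 methylation before tetracycline, and plot the decline against hours as well. If the strains start alike and the gap persists on both axes, a modest role in maintenance becomes reasonably likely, with the mechanism unresolved.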